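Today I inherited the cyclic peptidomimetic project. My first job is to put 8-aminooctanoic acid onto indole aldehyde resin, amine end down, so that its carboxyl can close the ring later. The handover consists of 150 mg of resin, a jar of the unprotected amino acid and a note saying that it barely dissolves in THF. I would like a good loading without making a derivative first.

I can dissolve 20 equivalents in 7.5 mL of glacial acetic acid and add that to the resin in 5 mL of dry methanol. My instinct in acid is to dehydrate with trimethyl orthoformate, but 5 g of 3 Å sieves should roughly triple the loading. The evidence is sparse, so I can verify that by Fmoc release. After shaking for 18 hours at 37 °C, I will separate the suspension from the sieves, then reduce with 30 equivalents of NaBH3CN for 18 hours at room temperature, venting hydrogen and any HCN in the hood.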